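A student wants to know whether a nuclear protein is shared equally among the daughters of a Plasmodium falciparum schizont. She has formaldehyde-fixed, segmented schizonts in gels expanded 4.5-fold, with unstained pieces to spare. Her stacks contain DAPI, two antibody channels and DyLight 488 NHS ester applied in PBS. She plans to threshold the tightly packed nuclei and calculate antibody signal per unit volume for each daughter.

Each ratio requires a mask containing exactly one nucleus. Blur spreads DAPI into the gaps between neighbours, so thresholding can join them and average away the inequality she seeks.

Call the DAPI image D. If another image, M, is bright at nuclear edges and dim inside, D − M deepens the gaps while sparing the interiors. Her present counterstain cannot supply M, because in plain PBS it emphasises protein-dense structures. With bovine serum albumin (BSA) in the dye solution, it outlines the nuclear envelope, parasite and red cell.

She should therefore stain spare pieces with 10 µg/mL ester in 3% BSA/PBS, alongside secondaries and DAPI, for 2.5 hours in the dark at room temperature. Prior blocking alone will not work. After washing and re-expansion, she should collect slices every 0.2–0.3 µm, compute D − M and build automatically thresholded surfaces.

The improvement is unquantified, so she must inspect for merged, split or eroded nuclei. She can then divide each mask's antibody signal by its DNA-based volume, first dividing that volume by 4.5³, about 91, for pre-expansion units.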